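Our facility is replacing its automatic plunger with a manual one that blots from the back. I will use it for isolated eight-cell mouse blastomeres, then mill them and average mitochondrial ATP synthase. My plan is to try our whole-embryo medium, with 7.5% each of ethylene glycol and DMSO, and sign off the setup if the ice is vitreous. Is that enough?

Keep going after your first vitreous grid. Surplus cryoprotectant passes every ice check while eroding the contrast that alignment depends on. These cells normally vitrify with 2.33% of each agent, roughly a third of your dose, although 1.75% falls short.

Your new plunger may shift that boundary, so freeze well-spaced cells at 1.75%, 2.33% and 3.5% of each with consistent blotting. Examine several lamellae per condition, widening the range if necessary. Sign off the lowest concentration that vitrifies reliably, and judge contrast only between images of equal lamella thickness and defocus.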